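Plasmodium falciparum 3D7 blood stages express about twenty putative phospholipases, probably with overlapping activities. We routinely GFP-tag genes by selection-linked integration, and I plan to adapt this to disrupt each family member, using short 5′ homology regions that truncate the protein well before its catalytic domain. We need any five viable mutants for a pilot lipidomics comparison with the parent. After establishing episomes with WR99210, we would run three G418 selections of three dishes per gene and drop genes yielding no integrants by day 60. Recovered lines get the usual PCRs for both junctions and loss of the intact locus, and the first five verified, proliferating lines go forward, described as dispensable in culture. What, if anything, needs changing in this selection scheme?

Let's start with what G418 actually selects for. After integration, resistance is driven by the target's own promoter, so a gene that is barely expressed in blood stages could give no survivors even if it is dispensable. Short homology regions also recombine less often. Some failures will therefore say nothing about essentiality, but you're only dropping those genes, without making any claim about them.

So could you lose too many? You need five out of about twenty, a 25% yield. If overlapping activities leave, say, fifteen individually dispensable, and only half of those are technically recoverable, you'd still get seven or eight. Those are guesses, but they leave some margin, and your routine tagging shows that the selection works in your hands. Nine dishes per gene, each with perhaps a hundred million episome-carrying parasites, give rare integration plenty of chances.

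Then there's the deadline. Sixty days is about thirty cycles. A single integrant multiplying just threefold per cycle reaches a hundred million in seventeen cycles, and even twofold growth gets there in twenty-seven. You'd mainly miss very sick lines, which this pilot doesn't need.

What about false successes? Parasites could survive G418 through integration elsewhere or while retaining an intact copy, but both junction PCRs and loss of the intact locus address those possibilities. Single crossover does leave the catalytic sequence downstream, though it is separated from its promoter by the plasmid, and the expressed truncation ends well before that domain. A paralogue might compensate, but the disrupted gene would still be dispensable in culture. That description also allows for a growth cost.

Finally, taking the first five will favour well-expressed genes whose loss is cheap, and redundancy may make their lipid changes subtle. That would matter for a representative survey of the family, but you've asked for any five viable mutants.

I don't see anything that needs changing, so go ahead with the scheme as planned.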